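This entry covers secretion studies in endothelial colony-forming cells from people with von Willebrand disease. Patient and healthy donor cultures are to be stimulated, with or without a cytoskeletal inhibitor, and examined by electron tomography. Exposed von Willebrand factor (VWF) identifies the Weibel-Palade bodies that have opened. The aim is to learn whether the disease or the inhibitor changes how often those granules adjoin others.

1. Omit anti-VWF antibody during stimulation. In PMA-stimulated HUVECs, it sharply increases granule contacts when combined with cytochalasin E, although it does little alone and the drug alone adds none. Patient cells may or may not respond similarly.
2. Fix first, then label external VWF with antibody and 10 nm gold, so that labelling cannot influence secretion.
3. Recheck any increase from live-labelled cultures by stimulating test and control cells with and without antibody. Label all four groups after fixation and score blind in at least three independent experiments.
4. Assign a difference to disease or inhibitor alone only if it holds without antibody.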